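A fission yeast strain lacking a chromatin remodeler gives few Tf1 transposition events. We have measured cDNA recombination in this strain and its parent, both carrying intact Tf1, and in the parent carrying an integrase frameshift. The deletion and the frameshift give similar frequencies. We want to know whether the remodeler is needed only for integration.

Model recombination relative to wild type as R = B × h. Here B is what remains when only integration fails, and h is the relative efficiency of making, delivering and recombining cDNA. Integrase promotes recombination without catalysis, and the deletion strain still encodes it, so measure B with stable, catalytically dead integrases. Expect about two-thirds. A frameshift removes the protein and leaves just under half. Matching it gives h = R/B, or roughly two-thirds. Although proportionality is only an approximation, about a third of the expected signal is missing, so the defect cannot be called integration-specific.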